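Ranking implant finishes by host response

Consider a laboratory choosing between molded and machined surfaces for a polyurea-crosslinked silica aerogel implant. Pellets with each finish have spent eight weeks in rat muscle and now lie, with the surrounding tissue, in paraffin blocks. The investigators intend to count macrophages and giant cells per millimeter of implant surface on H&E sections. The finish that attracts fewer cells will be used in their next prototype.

Such a ranking requires that the implant surface still be on the slide, so the sections should be mounted on glass coated with egg albumin. This aerogel tolerates paraffin processing and cutting at 5 µm, but it readily leaves poly-L-lysine, silane and Superfrost slides early in staining. Adherent cells may leave with it. A finish that attracted many macrophages could then appear the better tolerated. Albumin can hold the material through H&E and coverslipping.

Because the evidence for this coating is limited, first stain one trial section alongside unimplanted aerogel, examining both before dewaxing and after coverslipping. Absence at the first inspection suggests a cutting or transfer fault, while disappearance afterward indicates failed adhesion. Cut spares, since the hard pellets may slice unevenly.

Count cells only along intact interface, and divide by the length of that interface. Where a pellet seen at retrieval is represented by a hole, recut the block onto albumin. Failing that, record the interface as not assessable, because entering a low count could select the wrong finish.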